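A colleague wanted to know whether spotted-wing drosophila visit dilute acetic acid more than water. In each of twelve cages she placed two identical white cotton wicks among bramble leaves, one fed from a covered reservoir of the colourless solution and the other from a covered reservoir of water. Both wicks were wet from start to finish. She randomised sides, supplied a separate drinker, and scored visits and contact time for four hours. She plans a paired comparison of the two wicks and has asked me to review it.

The usual approach is to compare the test material with water, and its flaw appears when the two also differ as physical objects. A gel or paste sits on a leaf for hours as a moist, raised lump, while a water droplet shrinks and disappears. Flies may visit and linger at such a lump even when it contains no food, so water can set the baseline too low. In that case, the bait should be paired directly with plain agar, with a separate pairing of agar against water.

Here, however, both liquids were presented on identical wicks that stayed wet throughout. The flies met the same shape, colour, texture and moisture on either side. The water wick already supplies everything except the acetic acid, so it is the right control. An agar droplet would only introduce differences that her design does not have.

She should go ahead as planned, in these steps.

1. Total the visits to each wick in each cage. The cage is the replicate, because repeated visits by the same flies are not independent.
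2. Subtract the water count from the acid count for every cage.
3. Apply a paired t test if the differences are roughly normal. The statistic is the mean difference divided by its standard error, with eleven degrees of freedom. Otherwise, use a paired permutation test.
4. Report the size of the effect with a confidence interval, as a difference or an acid-to-water ratio.
5. Analyse contact time separately, again keeping the pairing, because staying at a wick is a different behaviour from arriving at it.

A clear excess of visits to the treated wick can be credited to the acid at this concentration. A nonsignificant result would not prove indifference, and neither outcome would establish attraction over longer distances or in a crop. I have no additional controls to request.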